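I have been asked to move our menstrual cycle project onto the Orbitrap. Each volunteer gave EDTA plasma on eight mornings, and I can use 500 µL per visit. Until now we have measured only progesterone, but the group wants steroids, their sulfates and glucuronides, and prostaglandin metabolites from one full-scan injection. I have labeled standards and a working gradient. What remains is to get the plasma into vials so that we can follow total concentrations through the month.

Mass resolution cannot restore anything I discard during cleanup. I must precipitate protein to protect the column, but bound hormones may sink with it. My instinct is to release them with phosphoric acid, yet that can reduce recovery. I will digest the protein first instead.

After mixing in the standards, I will give each aliquot 10 µL of proteinase K (20 mg/mL) and 10 µL of 0.25 M CaCl2, then shake it hard at 37 °C for 15 minutes, unacidified. Next come 250 µL of 0.1 M ZnSO4 and 500 µL of cold methanol, followed by chilled shaking and centrifugation. Adding 450 µL of water to 750 µL of supernatant leaves about 25% methanol, weak enough for conditioned HLB to retain the panel. I will wash with water and 5% acetonitrile, then elute with acetonitrile.

The evidence for this is narrow, so I want raw peak areas from spare plasma prepared with and without enzyme. An enzyme blank will show which full-scan signals come from the reagent.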